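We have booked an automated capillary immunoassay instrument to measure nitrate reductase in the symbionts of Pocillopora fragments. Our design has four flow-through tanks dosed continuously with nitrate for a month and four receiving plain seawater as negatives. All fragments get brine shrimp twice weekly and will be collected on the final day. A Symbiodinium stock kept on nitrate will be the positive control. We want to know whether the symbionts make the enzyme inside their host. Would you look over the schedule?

The most important change is to sample within hours of giving nitrate to depleted cells. Symbiodiniaceae with a steady supply can hold barely detectable amounts of nitrate reductase, and capillaries depend on abundance just as membranes do. Your fragments and your positive control could all read blank while using nitrate.

1. Stop feeding two weeks before sampling. Replace the month of dosing with 24 hours in nitrogen-depleted seawater, followed by 50 μM nitrate in the light. Avoid ammonium, which suppresses the response.
2. Take fragments from every tank at zero, three and six hours. Expect a modest signal at three hours that fades by six. Process promptly, and consider including freshly isolated symbionts, which give stronger signals.
3. Keep the unenriched tanks as a comparison, but do not call them negatives. They can also yield a signal, and enrichment may not exceed it.
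4. Prepare a proper positive control. Reserve some replete stock, then starve at least three exponential cultures of nitrogen for four days. Take a baseline and distribute each into 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Harvest after three and six hours at about 150 μmol photons/m²/s.
5. Run that induced extract and purified plant enzyme with the corals. Divide the background-corrected peak near 110 kDa by cytochrome f near 32 kDa. Apparent sizes can shift in capillaries, so verify the peak by peptide competition.
6. If the plant enzyme fails, fix the assay. If it works but the induced culture fails, investigate induction, extraction and antibody recognition. If both work and cytochrome f is present, an empty coral trace probably means low abundance.

Try a few fragments before your booking, since these conditions rest on few species and use far more nitrate than reefs see. Transcripts cannot verify induction, and any claim about assimilation will need activity or isotope data.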